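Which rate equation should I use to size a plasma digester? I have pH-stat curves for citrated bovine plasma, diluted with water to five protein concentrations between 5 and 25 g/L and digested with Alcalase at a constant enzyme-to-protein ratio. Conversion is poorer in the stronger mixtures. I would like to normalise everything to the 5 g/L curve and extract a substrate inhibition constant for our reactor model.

Hold off fitting, because that constant could reflect plasma's small solutes. Expect them to cut measured hydrolysis by roughly a third even in your reference curve.

Dialyse some plasma cold against distilled water (14 kDa cutoff), changing the bath until it stays near 1 µS/cm. Reassay protein, recalculate dilutions and enzyme doses, then repeat your extreme concentrations beside untreated plasma. If the decline vanishes, drop the substrate inhibition term. Evidence covers only one enzyme and plasma source, so this check matters. If the digester will receive untreated plasma, size it from untreated curves.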